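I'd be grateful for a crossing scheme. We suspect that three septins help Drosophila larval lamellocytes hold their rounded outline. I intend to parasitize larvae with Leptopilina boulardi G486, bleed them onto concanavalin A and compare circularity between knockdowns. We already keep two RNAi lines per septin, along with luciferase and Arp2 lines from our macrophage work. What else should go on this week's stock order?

Order Tep4-Gal4 (BDSC 76750) and frl RNAi (VDRC 34412). Although known as a progenitor driver, Tep4-Gal4 is also active in lamellocytes and gives effective knockdown there. Leave Arp2 out as a control: losing Arp2/3 or WAVE deforms plasmatocytes, yet lamellocytes still look normal, so a working experiment would seem to have failed. RNAi against frl, Rac2 or Cdc42 turns lamellocytes stellate and lowers circularity. Cross Tep4-Gal4 at 25°C to your six septin lines, with luciferase setting the baseline and frl serving as your positive control.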